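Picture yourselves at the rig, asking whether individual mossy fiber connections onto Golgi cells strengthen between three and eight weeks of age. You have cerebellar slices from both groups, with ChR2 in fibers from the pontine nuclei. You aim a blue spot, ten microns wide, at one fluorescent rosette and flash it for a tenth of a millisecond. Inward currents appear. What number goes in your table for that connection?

The number you want is the average success on that rosette's plateau. You may be tempted to turn the laser down until half the flashes fail, as you would with an electrode. But a directly lit terminal need not respond in an all-or-none way. Just above threshold, it can produce something resembling a mini, several milliseconds late and wandering from sweep to sweep. You could lose more than half the amplitude, probably because sluggish depolarization lets in less calcium.

So start with light too weak to work, and climb. Energy is power times duration, and each energy gets eighty to a hundred trials. Look at least ten milliseconds past the flash, or you will miss the stragglers. Draw four plots against energy: failures, size of successes, latency, and jitter, meaning the standard deviation of latency.

Now comes the decision that counts. Take the first energy where size and failures have both settled and timing is sharp, here around one to two milliseconds with a tenth or two of jitter. Measure there, even if a few trials still fail. Growth on the way up can come from one fiber. Another jump after the flat stretch should worry you.

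Can you reuse that setting tomorrow? No, because rosettes can differ twentyfold in sensitivity, and your older animals may express more opsin. Fit a sigmoid to each site's mean response, and scale energy by the halfway value to compare them.

What keeps this a single fiber? The small spot does. Walk it sideways two microns at a time at your working energy, and expect silence within about its own width. Extra light only spreads the excitation. Compare your amplitudes with minis and electrical responses, and finish with TTX, remembering that abnormal release can need sodium channels too.

This picture rests on limited evidence, and not every lab sees it. Let your curves tell you whether it holds at both ages.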